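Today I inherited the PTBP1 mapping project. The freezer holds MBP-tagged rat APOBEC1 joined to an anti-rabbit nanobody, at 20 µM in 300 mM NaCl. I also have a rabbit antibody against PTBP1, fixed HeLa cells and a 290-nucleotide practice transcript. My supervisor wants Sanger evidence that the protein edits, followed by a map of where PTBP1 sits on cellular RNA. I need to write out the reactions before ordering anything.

My main decision is the buffer. I would normally choose something physiological, but this enzyme can look inactive at only 75 mM NaCl, or at 25 °C.

Adding 3 µL of stock to a final 50 µL gives 1.2 µM enzyme and 18 mM NaCl, which is nearly my whole 20 mM allowance. I will include 20 mM Tris pH 7.5, 5 mM DTT, RNase inhibitor and 0.1 µM transcript. After 16 hours at 37 °C, I hope for sense-strand T/(C+T) near 0.25. Experience elsewhere is mixed, so I will also try 50, 75 and 150 mM and omit enzyme from one tube.

For mapping, the inhibition helps me. I will bind the fusion, titrated around 1 µg/mL, and wash on ice in PBS so it stays quiet. Then I will rinse twice in cold low-salt buffer and incubate in it overnight at 37 °C. I will retain clusters common to three replicates, remove buffer-only clusters and check for PTBP1 motif enrichment over cells lacking primary antibody.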